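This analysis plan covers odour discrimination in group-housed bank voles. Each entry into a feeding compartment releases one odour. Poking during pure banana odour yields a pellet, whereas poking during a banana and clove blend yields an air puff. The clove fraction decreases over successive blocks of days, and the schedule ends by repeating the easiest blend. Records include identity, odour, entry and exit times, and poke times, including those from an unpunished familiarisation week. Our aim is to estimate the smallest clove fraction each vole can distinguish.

Withholding will count as a hit for blends and a false alarm for pure odour. However, voles may dash in and out without seeking food. Scoring those entries as withholding would inflate false alarms, lower sensitivity and overestimate thresholds, so our main decision is which visits to include.

1. We will plot familiarisation visit durations separately for visits with and without pokes, looking for a narrow, brief, pokeless peak beside a broad feeding peak. If there is no distinct brief peak, we will exclude nothing.

2. Before calculating sensitivity, we will fix a cutoff that covers the brief peak and below which almost no visits contain pokes. It will come from our own records, because the peak's position varies between setups.

3. We will remove every visit at or below that cutoff, regardless of odour or response. Longer pokeless visits will remain.

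4. For each vole and blend, we will calculate the hit rate H and false-alarm rate F from the same days, each as (pokeless visits + 0.5)/(visits + 1).

5. We will compute d′ = z(H) − z(F), where z is the inverse normal cumulative distribution, and interpolate the clove fraction at d′ = 1. We will also track the criterion, −[z(H) + z(F)]/2, since voles may withhold more as the odours converge.

6. We will report thresholds with and without exclusion, and at neighbouring cutoffs. The size of the correction is uncertain, and the filtered value will not be treated as ground truth.

7. We will compare the fractions excluded for each odour. An excess on punished visits would suggest that some exits are real avoidance. Filtering should chiefly reduce F, and we will distrust it if H collapses.

8. Finally, we will check for slower pokes to blends, which suggest discrimination that binary scores miss, and for recovery in the closing easy block, which shows that the voles were still following the task.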